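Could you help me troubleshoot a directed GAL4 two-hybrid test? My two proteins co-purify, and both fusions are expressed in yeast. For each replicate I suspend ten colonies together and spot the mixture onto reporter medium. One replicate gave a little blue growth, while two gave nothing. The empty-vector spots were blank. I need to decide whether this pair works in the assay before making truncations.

Spots like these can arise when only a minority of co-transformants, sometimes 5–20%, activate the reporters despite real binding. At 5%, about 60% of ten-colony mixtures contain no responder, and the rest contain mostly unresponsive cells. Demanding consistent growth would then reject a true interaction. Nobody knows how widespread this is, so check your pair directly.

1. Stop mixing colonies. Pick 100 separately from medium lacking tryptophan and leucine, plus 100 of each empty-vector control.
2. Patch each lightly onto that medium and onto X-α-Gal medium that also lacks histidine and adenine.
3. Read everything together after three to five days, dividing the number of growing blue patches by the number of viable colonies.
4. Compare the pair with each control by Fisher's exact test, adding colonies if the result is borderline.
5. Transform again. A recurring excess counts as an interaction even when most patches fail.

Use the resulting fraction to size your truncation tests, and confirm rarely responding fragments by pull-down. Report zero in 100 as "not detected", with a 95% upper bound near 3%.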